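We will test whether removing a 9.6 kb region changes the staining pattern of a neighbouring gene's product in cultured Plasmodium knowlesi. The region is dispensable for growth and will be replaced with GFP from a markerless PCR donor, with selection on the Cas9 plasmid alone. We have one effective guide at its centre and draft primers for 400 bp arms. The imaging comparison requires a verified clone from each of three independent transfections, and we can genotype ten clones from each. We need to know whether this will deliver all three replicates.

Obtaining the replicates depends on the edited fraction, p, so we will first extend both arms to at least 800 bp. Each arm lies 4.8 kb from the cut. At that distance, P. knowlesi should yield about half edited parasites with 800 bp arms, against about 15% with the drafted arms. We will retain the single guide, since arm length alone should recover much of what distance costs.

The probability that all three sets of ten clones contain a positive is [1 − (1 − p)^10]^3. The draft design gives only about even odds of completing the comparison. The longer arms raise the probability above 99%.

Because the planning values have little replication behind them, we will count GFP-positive parasites in each recovered culture, allowing two to three weeks. Earlier counts would include unintegrated donor. We will then recalculate the odds from the measured fractions before cloning.

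A clone will enter the imaging analysis only if it has both junctions and lacks the deleted sequence. Bulk cultures will be excluded because residual wild-type parasites would dilute any staining difference.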